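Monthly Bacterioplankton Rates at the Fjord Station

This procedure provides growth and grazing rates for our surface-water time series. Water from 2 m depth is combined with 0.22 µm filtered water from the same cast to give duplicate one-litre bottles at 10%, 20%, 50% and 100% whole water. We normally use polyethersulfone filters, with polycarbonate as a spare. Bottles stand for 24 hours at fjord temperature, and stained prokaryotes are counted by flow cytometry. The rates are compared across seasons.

The counts in these bottles include cells that arrived with the diluent. Small and slender prokaryotes cross a 0.22 µm membrane, leaving fresh coastal filtrate with about a tenth of the original abundance.

1. Predict the starting counts with N₀ = N × [D + (1 − D) × f]. Here N is whole-water abundance, D its fraction in the bottle and f the fraction passing. Use 0.12 for polyethersulfone, allowing 0.09-0.15. Our 10%, 20% and 50% bottles should then begin near 21%, 30% and 56% of N.

2. Record the membrane and volume filtered. Passage depends on material, and polycarbonate may pass anything from a few percent to over a fifth. An unrecorded swap could look like a seasonal change.

3. Set the cytometer threshold to include dim cells. Those that pass average only about 0.02 µm³ and mostly contain little nucleic acid, so they are easily missed.

4. Divide the fresh filtrate count by N to obtain f every month. The default has limited support, and abundance or conditions will not reliably predict passage. Never subtract filtrate as a blank, because that removes real cells.

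5. Count every bottle at time zero and check it against the formula using the measured f. This step matters most. The 10% bottle starts at about twice its nominal abundance, so omitting the count credits it with a doubling that never occurred.

6. Incubate a filtrate-only bottle with the series, since passing cells can grow.

7. Calculate ln(Nₜ/N₀)/t from measured counts and regress on D, which remains the relative grazer abundance. Report the intercept as growth and the negative of the slope as grazing. Nominal starting counts inflate both.

8. Note in the report that dilution changes composition, because filtrate is enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea. When cleaner diluent is needed, try 0.1 µm and recount, as some cells still pass.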